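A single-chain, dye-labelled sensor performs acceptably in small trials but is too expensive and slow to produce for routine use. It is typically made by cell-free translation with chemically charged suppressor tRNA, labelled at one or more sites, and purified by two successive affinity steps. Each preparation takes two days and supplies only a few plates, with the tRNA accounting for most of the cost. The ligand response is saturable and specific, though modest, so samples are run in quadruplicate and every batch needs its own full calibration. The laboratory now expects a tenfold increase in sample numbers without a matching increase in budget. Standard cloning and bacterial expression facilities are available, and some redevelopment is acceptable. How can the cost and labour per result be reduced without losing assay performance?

Switch to bacterial expression with a single cysteine labelled by maleimide dye, which eliminates the tRNA and typically yields milligrams.

- Put the cysteine at the existing dye site and replace other exposed cysteines. Test a few neighbouring sites too, because the tether changes.
- Affinity purify, reduce, desalt, label with five- to tenfold excess dye at pH 7 for two hours, and remove free dye.
- Calibrate one large batch against the old sensor and freeze single-use aliquots, then run only a blank and two or three standards per plate.
- Use 20 µL in 384-well plates, reading before and after sample addition. Drop to duplicates once precision matches.

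If native cysteines are essential, use sortase for terminal labelling or genetically encoded azidophenylalanine with click chemistry. Two identical dyes simply need two cysteines, but in a quench-release sensor, test a single N-terminal dye first. It may respond better, because two dyes can keep quenching each other after the ligand binds.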